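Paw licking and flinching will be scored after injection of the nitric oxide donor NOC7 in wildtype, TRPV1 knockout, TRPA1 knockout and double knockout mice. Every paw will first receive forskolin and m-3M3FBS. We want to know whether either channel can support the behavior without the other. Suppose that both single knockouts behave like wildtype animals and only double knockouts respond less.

This pattern will be read at face value, as showing that either channel is sufficient for the channel-dependent part of the behavior.

TRPV1 knockouts are harder to interpret in unsensitized sensory neuron cultures, where they also lose nearly all TRPA1-mediated calcium responses to SNAP. Labs using other agonists do not uniformly see such a loss, which is why culture work calls for a local comparison with acute blockade. Here, however, the paws are sensitized, and under these conditions TRPV1 deletion alone leaves donor-evoked pain behavior intact. There is no missing response to attribute to the wrong channel.

An observer unaware of genotype will score each mouse over a fixed interval. Total response time will be analyzed in a two-factor model containing TRPV1 status, TRPA1 status and their interaction. Each knockout's difference from wildtype will be reported with a confidence interval, and similarity will be judged against a margin set in advance.

If only the double knockout shows a reduction, we will report that the two channels act redundantly in sensitized paws.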